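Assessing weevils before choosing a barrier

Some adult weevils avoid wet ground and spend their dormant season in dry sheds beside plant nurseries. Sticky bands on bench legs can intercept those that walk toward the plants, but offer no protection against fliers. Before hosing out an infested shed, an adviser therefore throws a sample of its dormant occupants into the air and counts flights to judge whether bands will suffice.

A quick verdict of "flightless" could mistake indifference for inability. Dormant beetles that ignore a throw may still fly to escape wetness.

Instead, rest an earthen tile in a basin, half covered by water and ringed by it. Release about 20 weevils onto the wet, exposed surface. Dampness supplies the motive, while the surrounding water blocks departure on foot. Record the proportion flying, and count any entering the water separately.

Transfer from darkling beetles to weevils is uncertain, so run a pilot on dormant specimens. If none fly, try another escape stimulus before trusting bands.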